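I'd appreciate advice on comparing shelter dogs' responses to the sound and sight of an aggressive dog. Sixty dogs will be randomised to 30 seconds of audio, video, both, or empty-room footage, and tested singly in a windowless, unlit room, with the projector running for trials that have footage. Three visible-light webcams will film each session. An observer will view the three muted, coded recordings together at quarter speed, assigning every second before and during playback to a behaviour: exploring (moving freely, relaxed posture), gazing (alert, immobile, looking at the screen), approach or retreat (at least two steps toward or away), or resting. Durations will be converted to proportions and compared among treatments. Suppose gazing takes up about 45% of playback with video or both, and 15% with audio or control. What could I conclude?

The obvious reading is that seeing an aggressive dog holds attention, while hearing one does little.

Observer judgement could affect the scores, especially if the screen is visible in the recordings. However, the gap is nine seconds in thirty, which is hard to produce through borderline calls with defined behaviours and muted, coded, slowed footage.

The lighting matters much more. With the projector off, audio-only dogs are in darkness, where visible-light webcams will record little or nothing usable. A dog standing alert toward the sound could not reliably be distinguished from one resting, and it has no visible screen to gaze at. Darkness may also change its behaviour. The audio group's 15% therefore cannot be interpreted.

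What holds is that footage of an aggressive dog draws more gazing than empty-room footage, since both are lit by the projector, and that adding sound produces no apparent increase. You cannot conclude that dogs ignore sound alone. To test that, play the audio over empty-room footage, with the same dim room lighting before and during every trial.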